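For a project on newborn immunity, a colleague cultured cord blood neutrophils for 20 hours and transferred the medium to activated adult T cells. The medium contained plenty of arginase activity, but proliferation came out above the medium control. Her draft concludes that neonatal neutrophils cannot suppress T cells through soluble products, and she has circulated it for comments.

The conclusion needs later harvests. Adult neutrophil medium can also enhance proliferation at 20 hours, because a small stimulatory factor appears within minutes, while arginine depletion takes about 48 to 72 hours of conditioning to dominate. High activity in an optimized enzyme assay does not show that the T cells ran short of arginine.

She should collect medium after 30 minutes and one, two and three days, at 0.25 to 5 million cells/ml, with and without 1 mM nor-NOHA from plating. Inhibitor-only and arginine-free controls belong alongside, as do arginine measurements before and after T cell culture. After 48 hours of activation and a 16-hour thymidine pulse, she should express counts relative to each donor's activated control and verify increases by dye dilution.

If late medium suppresses, and both the inhibitor and 500 to 1,000 µM arginine relieve this, her conclusion reverses. The adult timing is only lightly documented and may not hold for cord blood, so adult cells should run in parallel. For now, she can claim only that her 20-hour medium stimulates.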